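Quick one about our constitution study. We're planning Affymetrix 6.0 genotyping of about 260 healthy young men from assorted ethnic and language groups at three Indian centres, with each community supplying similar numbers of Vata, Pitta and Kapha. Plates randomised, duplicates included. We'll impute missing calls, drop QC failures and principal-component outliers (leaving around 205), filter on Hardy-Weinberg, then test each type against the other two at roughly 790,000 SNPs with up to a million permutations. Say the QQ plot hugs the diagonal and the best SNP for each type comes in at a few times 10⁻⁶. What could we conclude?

The obvious reading is that you found no association. Across 790,000 tests, chance alone gives a smallest p value of roughly 10⁻⁶, so a best SNP at a few times that is just what noise should produce. It falls well short of the usual 5 × 10⁻⁸ threshold, and the QQ plot agrees.

With so many communities involved, could ancestry be distorting the picture? For that to happen, the types would have to differ systematically in ancestry. But each community supplies similar numbers of all three, so its allele frequencies enter both sides of every comparison, and you are removing principal-component outliers as well. Appreciable stratification would also tend to lift the QQ plot above the diagonal by creating spurious associations. You have no such inflation and no excess signal for ancestry to explain.

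So the null reading holds, within the limits of your sample size. With about 68 men against 137, you would need an allele frequency difference of roughly 30 to 35 percentage points to detect a common variant reliably. The study would therefore argue against very large effects at well-covered common SNPs while saying little about modest ones. Report that no SNP was significantly associated with Vata, Pitta or Kapha, and that the top-ranked results were consistent with chance.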